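Intestinal cells can leak their contents at a modest dose of an ethanolic plant extract, yet appear intact at a much larger one. Possibly the harmful constituents precipitate when concentrated. The general point is that the largest dose need not give the largest response, so it cannot speak for the doses beneath it.

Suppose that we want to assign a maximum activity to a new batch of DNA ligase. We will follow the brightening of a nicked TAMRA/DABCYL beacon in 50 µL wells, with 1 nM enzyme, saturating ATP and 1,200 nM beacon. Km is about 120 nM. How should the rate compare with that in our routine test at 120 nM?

This prediction rests on a single heavy loading, which could lie beyond a peak in the response.

| Extract test | Batch test |
|---|---|
| Extract dose | Beacon concentration |
| Measured leakage | Fluorescence slope |
| Toxicity understated | Activity understated |
| Possibly precipitation | Possibly quenching between molecules |

Kinetics alone predicts about 1.8 times the routine rate. Be prepared for less, which could get a good batch rejected. The match is imperfect, however: the extract may really do less damage, whereas ligation seems to continue unreported. A second readout is therefore useful.

For one such beacon, concentrations beyond roughly 300 nM delay the signal and reduce apparent rates, while gel evidence, though thin, shows no inhibition as far as 1,200 nM. Estimate maximum activity by fitting eight concentrations from 11 to 225 nM, accepting the extrapolation from twice Km. Use 300, 600 and 1,200 nM to find your own limit. Test a decline on a gel with quencher-free, end-labelled substrate before attributing it to substrate inhibition.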